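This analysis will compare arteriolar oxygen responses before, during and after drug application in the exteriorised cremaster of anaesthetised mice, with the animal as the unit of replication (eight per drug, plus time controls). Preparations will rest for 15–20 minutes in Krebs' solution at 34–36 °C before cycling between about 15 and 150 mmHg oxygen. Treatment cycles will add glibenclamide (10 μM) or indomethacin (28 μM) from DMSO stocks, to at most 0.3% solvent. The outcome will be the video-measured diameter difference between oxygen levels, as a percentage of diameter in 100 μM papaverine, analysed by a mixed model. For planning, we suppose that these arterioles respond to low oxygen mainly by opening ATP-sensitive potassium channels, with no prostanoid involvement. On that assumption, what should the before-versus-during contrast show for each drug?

DMSO enters with each drug and is absent from the preceding cycle, so any solvent effect would fall within the before-versus-during contrast. At 0.3%, or roughly 40 mM, it is at the upper end of usual vehicle levels, but marked vasodilation generally requires concentrations of around a percent or more. A small shift in resting diameter would also affect both oxygen levels and largely subtract out of their difference. To mimic channel blockade, the solvent would have to remove much of the oxygen response, which is implausible at this level. At comparable solvent concentrations it would also do so in the indomethacin group. DMSO therefore does not alter the prediction.

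Under the working assumption, low oxygen opens ATP-sensitive potassium channels, hyperpolarises the smooth muscle and widens the arteriole. Glibenclamide at 10 μM should block most of this. The diameter difference between 15 and 150 mmHg, as a percentage of papaverine diameter, should fall substantially, with any remainder reflecting other mechanisms or incomplete block. Resting diameter may also narrow, so absolute diameters will be reported alongside the normalised response. Recovery after washout may be slow or partial, which would not undermine the contrast.

Indomethacin at 28 μM should inhibit cyclooxygenase, but with no prostanoid contribution the oxygen response should remain about the same.

The mixed model will estimate each change against the corresponding change in time controls, with animal as a random effect, and will compare the two drugs directly through the treatment-by-period interaction. The expected result is a large negative contrast for glibenclamide and a contrast near zero for indomethacin, with the latter's confidence interval showing how large a prostanoid contribution eight animals can exclude.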